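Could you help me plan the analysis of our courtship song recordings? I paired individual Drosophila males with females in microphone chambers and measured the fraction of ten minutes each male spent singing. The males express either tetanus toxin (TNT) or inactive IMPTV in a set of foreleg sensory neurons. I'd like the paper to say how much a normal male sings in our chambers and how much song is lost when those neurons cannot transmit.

First, record males expressing neither toxin. IMPTV can dampen behavior by itself, so your controls might sing more than silenced males yet less than normal ones. Only a direct comparison will tell for your driver.

Cross UAS-TNT to the driver's empty landing site line, match backgrounds, and record the sons alongside fresh males of both existing genotypes. Quote their mean as normal singing. Calculate Tukey intervals for all three differences, attributing only the IMPTV-to-TNT drop to blocked transmission, provided expression is comparable. Meanwhile, write that normal singing is unmeasured and may exceed your IMPTV value.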